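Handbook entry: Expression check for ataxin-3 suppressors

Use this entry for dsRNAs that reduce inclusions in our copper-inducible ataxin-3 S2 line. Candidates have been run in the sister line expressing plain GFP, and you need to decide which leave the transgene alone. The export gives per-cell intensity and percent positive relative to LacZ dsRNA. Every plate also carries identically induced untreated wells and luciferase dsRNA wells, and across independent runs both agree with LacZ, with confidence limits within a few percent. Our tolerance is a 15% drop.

The usual approach keeps candidates that look like the LacZ wells, and its flaw is that LacZ dsRNA is not guaranteed to be neutral. One short match to a host transcript may lower reporter expression, letting equally dim candidates pass. If the control gives a fraction c of the neutral signal, a tolerance t admits true losses up to 1 − c(1 − t). At c = 0.8, our 15% would become 32%.

That danger arises when the control is depressed or has never been checked. On these plates, LacZ agrees with both untreated cells and an unrelated dsRNA well inside the tolerance. Use it as the baseline without correction.

1. Subtract background and divide each candidate's per-cell intensity by the LacZ mean from the same plate. This removes differences in induction between plates.

2. Average the ratios over independent runs and calculate a confidence interval. Wells from one run share too much to count as separate experiments.

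3. Keep candidates with ratios of at least 0.85, and repeat those whose intervals straddle that line. Decide on intensity, because a cell can dim considerably and still count as positive.

4. Rank the survivors by remaining expression change. Those nearest to no change are least likely to work by reducing the supply of protein.

5. Check the cutoff against a copper titration in the ataxin-3 line. The tolerance must stay below the expression loss that reduces inclusions by itself.

6. Confirm each survivor in both lines with a non-overlapping dsRNA. A sound control does not protect against off-targets of the candidate reagent.

Record confirmed genes as suppressing inclusions with no expression loss beyond 15%. File the three sets of reference values alongside them, since their agreement supports that wording. No additional control plate is needed.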